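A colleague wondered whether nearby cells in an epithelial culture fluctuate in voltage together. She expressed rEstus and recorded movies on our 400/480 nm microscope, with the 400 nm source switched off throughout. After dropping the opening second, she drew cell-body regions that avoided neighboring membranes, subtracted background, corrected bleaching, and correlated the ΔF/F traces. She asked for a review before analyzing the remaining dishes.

Her analysis suits the question, and she can continue unchanged. Cell-body regions are a concern when F480/F400 is converted to absolute voltage, because internal sensor can inflate the denominator and imitate depolarization. She recorded no 400 nm signal and is comparing relative fluctuations, so that error has no route into her result. Redrawing the regions as membrane bands is unnecessary. What matters here is keeping one cell's membrane out of another's region, since shared light would create false correlation, and she has already done that.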